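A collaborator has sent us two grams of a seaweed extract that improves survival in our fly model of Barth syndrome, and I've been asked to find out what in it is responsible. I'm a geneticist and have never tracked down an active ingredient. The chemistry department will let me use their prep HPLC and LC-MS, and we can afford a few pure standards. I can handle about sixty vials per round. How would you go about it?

Let the flies guide the fractionation. Freeze 200 mg as a reference and find the lowest dose giving clear rescue. Partition a gram between water and ethyl acetate, dry both, and test them separately and recombined, dosing in proportion to the original extract.

If activity is organic, collect eight fractions by C18 prep HPLC with a water and acetonitrile gradient. With vehicle and crude controls, that allows six vials each. If it's aqueous, first separate polysaccharides by ethanol precipitation.

Split the winner again and use LC-MS to find peaks that track rescue. Only then buy standards, confirm retention time and fragmentation, and test them at their concentration in the extract. The food preservative nipagin (Tegosept) can stress mitochondria and might mask a standard's benefit even when the extract works. Before rejecting one, retest against vehicle with and without nipagin, in mutants and healthy flies.

If activity vanishes, recombine fractions to check for synergy. Keep everything cold and dark, because seaweed lipids and pigments oxidise readily.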